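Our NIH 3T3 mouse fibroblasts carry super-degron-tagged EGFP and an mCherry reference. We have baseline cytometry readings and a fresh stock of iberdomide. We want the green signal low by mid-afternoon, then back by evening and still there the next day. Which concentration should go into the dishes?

Fluorescence reflects synthesis minus destruction. Drug-driven destruction nearly saturates by 10 nM, even with wild-type cereblon, so extra iberdomide barely speeds depletion. Recovery requires that destruction subside after rinsing. Following 0.1–1 μM, however, fluorescence climbs at 3 h and drops by 6 h despite rewashing, possibly because drug lingers. It follows that recovery should set the dose. Give 10 nM for 6 h, wash, and compare with washed vehicle dishes at 3, 6 and 24 h. Expect roughly 70% of baseline throughout, and lower the dose if the later readings sag.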